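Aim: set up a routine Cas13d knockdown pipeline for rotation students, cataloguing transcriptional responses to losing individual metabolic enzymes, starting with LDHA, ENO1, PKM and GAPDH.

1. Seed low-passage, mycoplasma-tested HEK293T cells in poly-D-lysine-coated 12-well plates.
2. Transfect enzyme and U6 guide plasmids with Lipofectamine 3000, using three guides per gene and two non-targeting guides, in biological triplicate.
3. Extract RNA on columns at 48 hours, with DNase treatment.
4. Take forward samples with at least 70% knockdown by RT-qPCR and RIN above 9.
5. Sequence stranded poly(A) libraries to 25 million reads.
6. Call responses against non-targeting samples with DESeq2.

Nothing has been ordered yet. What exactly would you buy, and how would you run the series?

What matters most for your order is what Cas13d does after finding its target. Binding activates nuclease sites on the outside of the protein, which can also cut bystander RNAs. This collateral activity tends to rise with target abundance and enzyme expression. LDHA, ENO1, PKM and GAPDH are all very abundant transcripts, and plasmid transfection of HEK293T cells gives very high enzyme levels.

Your controls would probably miss the damage. Non-targeting guides leave the nuclease largely inactive, whereas all three guides against a gene would activate it, so their agreement would look reassuring. Selecting strong knockdown may favour the most affected samples. RIN mainly reports ribosomal RNA integrity and can stay high while messenger RNA is lost. Cut transcripts then lose their upstream portions during poly(A) selection, and DESeq2 normalisation hides global depletion while reporting uneven losses as regulation. The resulting stress signature could easily pass for a shared response to impaired glycolysis.

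Timing is a second risk. These enzymes are plentiful and long-lived, so much of the protein may remain at 48 hours despite 70% less message. Plasmid DNA carryover worries me little given DNase treatment and poly(A) selection, and your sequencing depth is adequate.

I am fairly confident that the present design risks cataloguing nuclease damage, so I would make two changes. First, replace Cas13d with CRISPR interference, which does not cut RNA. Buy a lentiviral dCas9-ZIM3 KRAB vector, a separately selectable U6 guide vector, packaging plasmids and selection antibiotics, plus oligos for three guides near each active transcription start site and two non-targeting guides. Make one stable effector line for the students to transduce. Second, buy antibodies against the four enzymes and set the harvest by protein loss, normalised to total protein, at roughly five to seven days. Keep your extraction, quality thresholds, sequencing and analysis as written.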